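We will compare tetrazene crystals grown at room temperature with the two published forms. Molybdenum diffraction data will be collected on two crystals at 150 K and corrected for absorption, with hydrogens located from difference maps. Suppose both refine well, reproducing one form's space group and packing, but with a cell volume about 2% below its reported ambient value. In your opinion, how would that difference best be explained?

Single-crystal diffraction measures the unit cell at the temperature of data collection, whatever the temperature of growth. As a molecular crystal cools, its anharmonic vibrations diminish and the molecules settle closer together. Covalent bond lengths barely change, but intermolecular separations shrink, giving volume expansion coefficients of roughly 1 to 2 × 10⁻⁴ per kelvin for many organic solids. Strongly hydrogen-bonded crystals tend to lie in the lower part of that range.

Here, 150 K is about 145 K below ambient, so a rough estimate of the expected contraction is 1.5 to 3%. The observed 2% corresponds to about 1.4 × 10⁻⁴ per kelvin, which is ordinary in both size and direction.

Could the smaller cell indicate a third, denser form? Polymorphs can differ in density by only a percent or two, so volume alone would not settle that. A new form would, however, need a distinct structure, such as different symmetry, molecular arrangement or hydrogen bonding. Both crystals reproduce a known form's space group and packing and refine well, leaving no structural difference for a new polymorph to explain. Calibration differences between diffractometers usually contribute only a few tenths of a percent in volume, while the absorption correction and hydrogen placement concern intensities and the atomic model, with essentially no bearing on the cell dimensions.

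The difference is best explained by normal thermal contraction of the matching published form. The axes may well shrink by unequal amounts, with the largest change along the most weakly bound direction, and the displacement parameters should be smaller than in the ambient structure. The crystals should be reported as that known form redetermined at 150 K, with the measurement temperature stated beside each cell in the comparison.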